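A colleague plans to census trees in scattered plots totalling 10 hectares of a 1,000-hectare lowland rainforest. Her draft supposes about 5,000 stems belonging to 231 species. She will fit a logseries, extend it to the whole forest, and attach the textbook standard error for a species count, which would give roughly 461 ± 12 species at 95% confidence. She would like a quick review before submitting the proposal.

Replace the textbook standard error, which comes from Fisher's 1943 variance, with the area-based one. At 1% sampling of a rich flora, the real standard error is about three to five times Fisher's, and his nominal 95% intervals contain the true total less than half the time. This happens even when the logseries is exactly right. Her point estimate can stay.

The calculation needs only her counts, s = 231 and n = 5,000, and her areas, a = 10 and A = 1,000 hectares.

1. Solve s = α ln(1 + n/α), which gives α ≈ 50.
2. Set ω = aα/n, about 0.1 hectare.
3. Calculate S = α ln(1 + A/ω) ≈ 461, leaving U = S − s ≈ 230 species unseen.
4. Calculate x = a/(a + ω) ≈ 0.990 and X = A/(A + ω) ≈ 1.000.
5. Evaluate Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x), which is about 520.

The standard error is then about 23 rather than 6, and the interval is 461 ± 45. Intervals built this way cover the truth about 95% of the time under the logseries.

Since step 5 is an approximation, she should simulate about 1,000 samples from the fitted model and refit each. If the estimates spread more widely than her standard error, she should use the simulated interval. Chao1, ACE and the first-order jackknife are no check, as they run about a third to a half low under these conditions.

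She should also test the plot abundances with a chi-squared test, although passing will not exclude model bias. Lognormal abundances can raise the estimate by about 60%, and geometric ones can double it. Coverage for a hundredfold extrapolation in real forest remains unproven.

I recommend submitting with 461 ± 45 as the illustrative result, stated as conditional on a forest-wide logseries.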